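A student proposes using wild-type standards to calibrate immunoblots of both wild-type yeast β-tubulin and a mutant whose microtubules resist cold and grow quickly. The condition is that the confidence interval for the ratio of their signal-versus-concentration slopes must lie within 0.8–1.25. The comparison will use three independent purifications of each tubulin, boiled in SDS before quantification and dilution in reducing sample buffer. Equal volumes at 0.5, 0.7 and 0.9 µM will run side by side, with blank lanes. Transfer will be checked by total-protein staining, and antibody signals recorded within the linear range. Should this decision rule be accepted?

A tubulin that assembles readily and resists cold might polymerize during handling, making the amount loaded differ from the amount intended. Boiling in SDS before quantification and dilution removes that route to a false difference. Total-protein staining covers uneven transfer, and recording within the linear range prevents saturation from creating false agreement.

Suppose the slopes match. Parallel lines can still have different heights, so wild-type standards could misread the mutant despite a pass. Blank lanes measure background, but do not establish that either response stays linear from 0.5 µM down to zero. Such an offset is only a modest risk for two nearly identical denatured proteins, though the rule does not test it.

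Suppose instead that the interval extends beyond the limits. An altered epitope could cause that, but so could identical proteins measured with ordinary noise, because the concentrations span only 0.4 µM. With an illustrative error of 5% per band, a slope fitted to those three points is uncertain by about 12%, and a ratio of two slopes by about 17%. Three independent comparisons then give a 95% interval of roughly 0.65 to 1.55 around a true ratio of one. The rule would usually reject valid standards. Anchoring the lines at the blanks would narrow the interval, but only by assuming linearity across the unmeasured gap.

Calibration requires that equal amounts give equal signals over the working range, and the same lanes test that directly. With the same noise, the mutant-to-wild-type signal ratio averaged over the three concentrations has an interval of about 0.90 to 1.11, before any added variation between purifications.

Keep the experiment, but apply the 0.8–1.25 limits to the signal ratio at matched concentrations, with purifications as the replicates. If its interval fits and the ratios show no evident trend with concentration, use wild-type standards between 0.5 and 0.9 µM. Otherwise, calibrate the mutant against its own purified protein.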